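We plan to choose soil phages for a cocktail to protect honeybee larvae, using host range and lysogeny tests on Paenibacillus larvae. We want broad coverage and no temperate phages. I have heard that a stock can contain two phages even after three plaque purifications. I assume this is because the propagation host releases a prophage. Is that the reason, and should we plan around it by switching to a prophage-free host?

The effect is real, but nobody has shown that your explanation is the cause. Two unrelated phages do occur in one or more triple-purified stocks of soil myoviruses grown on a field isolate identified as P. larvae. Other stocks purified similarly on that host show just one. Prophage release is a possibility, as are particles sticking together and contamination after purification. A change of host therefore cannot certify your stocks. Plan around detecting a mixture, whatever its origin.

It matters for both of your criteria. A broad host range could be wrongly credited to one phage. A mixed stock can also give clear plaques and no stable lysogen while a close relative of one member forms stable lysogens. It remains an open question whether mixing itself conceals lysogeny or broadens host range.

Here is what I would do.

1. Log all assay results by stock.

2. Sequence the very stocks you assay and assemble all their reads de novo. This is the most valuable step, because unrelated phages separate into their own genomes when each has more than 100-fold coverage.

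3. Look at every well-covered contig, and read through the alignments in doubtful regions.

4. Treat a stock with one phage genome and no mixed bases as one phage. Where it makes only a few plaques on a new isolate, identify those by PCR before counting that isolate as covered.

5. If you find a second genome or mixed bases, use PCR or sequencing to seek plaques carrying only one member. Try growing each on a host that has neither genome.

6. Verify the new stocks, then repeat both the host range and lysogeny tests. Until then, the earlier results belong to the mixture.

Electron microscopy showing distinct particle sizes can back up a mixed assembly, if you have access to it.

Build the cocktail from candidates that were tested as single-genome stocks, and hold the others back for retesting.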